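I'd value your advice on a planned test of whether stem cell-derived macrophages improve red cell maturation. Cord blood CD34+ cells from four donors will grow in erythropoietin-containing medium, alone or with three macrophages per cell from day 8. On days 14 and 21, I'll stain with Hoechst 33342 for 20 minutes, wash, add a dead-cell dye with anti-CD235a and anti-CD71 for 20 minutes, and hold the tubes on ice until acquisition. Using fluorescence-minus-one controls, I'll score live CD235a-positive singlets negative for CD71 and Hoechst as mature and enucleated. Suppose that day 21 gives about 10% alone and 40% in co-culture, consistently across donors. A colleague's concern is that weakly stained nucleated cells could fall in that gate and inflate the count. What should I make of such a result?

Suppose our 40% were wrong. What would the controls have missed? A fluorescence-minus-one tube shows where unstained cells sit, but not whether every nucleus stained. Erythroid cells can export Hoechst after washing, and macrophages add DNA that competes for dye.

How much error would we need? To turn 10% into 40%, a third of the remaining cells must enter the gate, specifically in co-culture. They must look unstained and also lack CD71, which nucleated erythroblasts generally retain. Nuclear Hoechst staining is normally far above background, and ice suppresses efflux, so modest dimming won't do that.

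Could macrophages instead shrink our denominator by eating cells? They would have to remove about five-sixths of the erythroid events outside the gate. Clearing extruded nuclei is unlikely to achieve that, and absolute counts would reveal such a loss.

We should read this as co-culture raising the mature, enucleated fraction about fourfold. Weak staining is very unlikely to explain it. A cytospin of the sorted gate would answer our colleague directly, and counts per well would tell us whether yield also rose.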